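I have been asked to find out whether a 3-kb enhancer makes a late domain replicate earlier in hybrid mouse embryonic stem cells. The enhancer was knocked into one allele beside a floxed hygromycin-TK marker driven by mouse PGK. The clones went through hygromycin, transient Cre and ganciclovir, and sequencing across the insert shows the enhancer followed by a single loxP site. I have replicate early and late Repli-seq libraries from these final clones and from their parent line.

I will compare the alleles directly, computing log2(early/late) in 50-kb bins and taking edited minus homolog, less the same difference in the parent.

Could the marker contribute? A retained mouse PGK cassette can make a late domain replicate earlier, so for a permanent marker I would choose human PGK with a short, terminated transcript. But Cre removed this cassette before the measurement, and sequencing confirms that its promoter is gone. Nothing needs rebuilding. If the domain advances beyond replicate variation, I will credit the inserted enhancer.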